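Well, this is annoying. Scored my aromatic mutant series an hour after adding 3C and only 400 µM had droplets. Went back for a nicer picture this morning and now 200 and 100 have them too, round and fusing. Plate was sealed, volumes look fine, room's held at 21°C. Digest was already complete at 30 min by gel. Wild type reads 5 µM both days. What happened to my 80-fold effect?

Part of your 80-fold effect was probably kinetic. At one hour, the 100 and 200 µM wells were supersaturated but hadn't yet made visible droplets. Removing aromatics weakens self-association, and weakly interacting prion-like proteins can stay clear for many hours after complete cleavage, probably because they nucleate slowly. Your wild type gets there within the hour, so early scoring exaggerates the difference. Small droplets also take time to grow and settle into view. Your checks argue against evaporation, temperature drift and slow cleavage, and fusion argues against solid aggregates.

You still have a large effect, about 20-fold overnight. Treat that as provisional, because the mutant threshold may fall further and twofold steps are coarse. If you had a 50 µM well that stayed clear, the apparent threshold now lies between 50 and 100 µM.

The quickest way to a firmer number is to measure the dilute phase. Spin samples from the 100, 200 and 400 µM wells at 21°C and quantify the mutant in each supernatant. Use a gel with standards or HPLC, since the tag and 3C contribute to A280 and losing Tyr or Trp changes the extinction coefficient. Similar, stable values from all three give you the saturation concentration, and you can treat wild type the same way. Run some unspun overnight sample on the gel too, in case slow clipping has produced a fragment that condenses more readily. If it has, repurify and use inhibitors compatible with 3C.

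Next time, use finer steps from about 25 to 150 µM and read at 1, 4, 24 and 48 hours. Compare all constructs at the same time, at least 12 hours in, or later if the slowest is still changing. Also approach from the other side by making droplets at 400 µM and diluting them into matched buffer. The concentration below which they dissolve locates the boundary without waiting for nucleation.

Rescore the rest of the series today, since the ranking could shift, then keep it sealed and check again tomorrow. For now, report apparent overnight thresholds of 100 µM for the mutant and 5 µM for wild type, with the incubation time, temperature and buffer. Keep the one-hour result only as evidence of slower condensation.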